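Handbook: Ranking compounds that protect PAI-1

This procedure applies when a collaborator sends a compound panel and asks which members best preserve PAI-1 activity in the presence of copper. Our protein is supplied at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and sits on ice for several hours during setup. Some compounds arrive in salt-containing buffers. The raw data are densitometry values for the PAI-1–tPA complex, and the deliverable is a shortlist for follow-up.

1. Leave the protein cold in its supplied buffer until each run starts. High salt limits spontaneous latency during setup.

2. Run the challenge at 100 mM ammonium sulfate. This step decides whether the screen can work. At 250 mM, even 1000 µM copper removes less than half the activity in 30 minutes, leaving little for a compound to rescue. At 100 mM, roughly 150 µM removes half. Combine 20 µL of stock with 30 µL of 17 mM MOPS carrying the copper and any compound, giving 4 µM PAI-1.

3. Count the salt each compound brings and match it across tubes. Extra ammonium sulfate could pass for a hit.

4. Adjust the copper solutions beforehand so that reactions are at pH 7.4 at 37 °C. Copper can otherwise lower the pH by 0.2 units.

5. Before screening, titrate zero and 5–1000 µM CuSO₄ for 30 minutes at 37 °C, in both low and high salt. The figures above are only preliminary, and you need to see that dilution restores sensitivity. If the response is flat, check the salt first.

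6. Add equimolar tPA and quantify the complex on a non-reducing gel. Divide background-subtracted intensities by the matching incubated copper-free value, because that control also loses about a quarter of its activity.

7. Interpolate the dose leaving 20% activity from a plot against log copper. This leaves room to see protection. Expect it to exceed 150 µM, and do not substitute a nanomolar binding constant, which describes another site.

8. Confirm that dose after the longest hold on ice, at the screening protein concentration, so that late samples remain comparable.

9. Test every compound with and without copper at fixed timing, and rank by the gain in remaining fraction over vehicle. Measure half-lives for the shortlist, since a compound may also change baseline stability.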